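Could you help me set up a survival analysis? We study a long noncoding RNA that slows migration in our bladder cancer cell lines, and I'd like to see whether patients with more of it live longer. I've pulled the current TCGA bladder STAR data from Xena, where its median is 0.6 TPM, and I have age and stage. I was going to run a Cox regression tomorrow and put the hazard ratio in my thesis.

Download Xena's legacy RSEM values too, recording STAR as primary before you look at survival. At 0.6 TPM, pipelines can rank the same patients so differently that your conclusion depends on the file.

Keep primary tumors present in both. Measure agreement using Spearman and Pearson correlations and the share falling on the same side of the median. Standardize each already logged variable as (x − mean)/SD, then run your age- and stage-adjusted model twice on exactly those patients. Present both hazard ratios with intervals and agreement. Should they tell different stories, keep STAR's estimate and say it is sensitive to processing.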